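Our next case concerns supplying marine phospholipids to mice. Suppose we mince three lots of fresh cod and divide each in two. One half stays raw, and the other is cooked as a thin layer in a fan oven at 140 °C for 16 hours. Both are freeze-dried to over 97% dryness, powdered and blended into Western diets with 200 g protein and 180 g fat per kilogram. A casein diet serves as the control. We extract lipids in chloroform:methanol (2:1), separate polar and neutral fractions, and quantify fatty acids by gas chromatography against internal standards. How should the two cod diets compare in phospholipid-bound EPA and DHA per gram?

I start from the fact that cod is lean, with most of its EPA and DHA in membrane phospholipids. Their five and six double bonds make them easy to oxidise. Brief steaming would worry me little, because the flesh stays wet and at or below 100 °C. A thin layer in a fan oven, however, will dry early and then spend many hours near 140 °C in moving air. That should overwhelm its natural antioxidants and destroy much of both fatty acids. Heat will also break down phospholipids and bind some into browning products, further reducing recovery in the polar fraction.

Could preparation even things out? Freeze-drying both halves removes the water difference, so cooking gives no concentration advantage. Matching protein gives roughly equal amounts of cod, and matching total fat with added Western-diet fats cannot replace marine phospholipids. Internal standards correct for analytical losses, not oven losses.

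I therefore expect the cooked-cod diet to contain substantially less phospholipid-bound EPA and DHA per gram, probably well under half as a rough estimate, with DHA hit hardest. I would measure both powders before blending and, if the diets are meant to supply equal amounts, steam the fish briefly before freeze-drying instead.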